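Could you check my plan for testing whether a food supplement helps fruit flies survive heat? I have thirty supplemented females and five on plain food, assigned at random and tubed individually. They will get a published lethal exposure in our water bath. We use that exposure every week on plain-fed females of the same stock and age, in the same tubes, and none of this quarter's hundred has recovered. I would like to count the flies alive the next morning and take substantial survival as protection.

Go ahead with that design. I would ask for a larger control group if the exposure's lethality rested only on a publication, which might have tested very few flies. Your weekly runs settle the matter for your own bath. With a hundred deaths and no survivors, the one-sided 95% upper bound on untreated survival is 1 − 0.05^(1/100), roughly 3%. That would account for about one fly in thirty. Heat both groups together, confirm that the five controls die as usual, and judge the supplemented count against that 3% bound.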